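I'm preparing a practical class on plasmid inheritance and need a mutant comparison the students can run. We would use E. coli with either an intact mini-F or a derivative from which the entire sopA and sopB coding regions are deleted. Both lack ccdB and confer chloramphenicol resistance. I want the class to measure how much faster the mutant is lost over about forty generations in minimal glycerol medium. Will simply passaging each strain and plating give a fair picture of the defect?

Start both strains from cultures grown with chloramphenicol, then passage them side by side without it, exactly as you intend. That comparison gives a fair picture.

Testing a mutation on the plasmid itself understates the damage when the plasmid makes a SopB that stimulates the SopA ATPase weakly. Such a protein keeps mini-F nearly stable from its native locus, and its weakness stands out when the operon is expressed at a higher level from a separate plasmid. Your deletion makes neither Sop protein. There is no residual activity whose effect could depend on where or how abundantly it is produced, so the students will see the full cost of losing partition.

Set up three cultures per strain. At the start and about every ten generations, plate on LB and replica-plate onto chloramphenicol. If the resistant fraction falls from F0 to F over g generations, loss per generation is 1 − (F/F0)^(1/g).

Expect the intact plasmid to persist and the deleted one to decline steadily. Have the class report the two rates as stability with and without active partition.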